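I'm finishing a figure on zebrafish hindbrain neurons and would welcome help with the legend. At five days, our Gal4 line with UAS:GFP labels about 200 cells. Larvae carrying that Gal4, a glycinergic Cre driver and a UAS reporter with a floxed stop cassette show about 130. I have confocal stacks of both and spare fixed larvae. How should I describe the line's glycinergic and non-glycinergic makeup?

A quick legend saying "65% glycinergic, 70 other cells" could overstate the first group and understate the second. The Cre larvae use a different reporter, which may label neurons absent from your GFP pattern. Finding fewer than 200 does not exclude that.

Take your spare Gal4, UAS:GFP larvae and combine glyt2 in situ hybridisation with GFP staining. In each larva, divide double-labelled cells by all GFP cells, and count GFP-only cells for the remainder. If the figure cannot wait, give only the two counts, each with its genotype, spread and number of larvae.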